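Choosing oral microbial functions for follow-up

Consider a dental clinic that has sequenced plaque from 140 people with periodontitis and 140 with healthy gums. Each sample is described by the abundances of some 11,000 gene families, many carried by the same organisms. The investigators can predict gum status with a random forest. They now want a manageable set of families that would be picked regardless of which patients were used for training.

Requiring agreement across splits makes ranking stability decisive, since a single omission disqualifies a family. SHAP may seem the more principled score, yet it can leave little or no consensus where averaged Gini importance leaves a usable one. The models may predict equally well.

Create ten train/test splits. In each training set, grow 20 forests with separate seeds and validation subsets, and average their normalized Gini importances. Plot these in descending order and cut at the knee, the point farthest beneath the chord between the endpoints. Repeat on the retained families for at most five rounds, recording which appear in all, at least eight, or any splits.

Begin with the round of highest median AUC, but consult earlier ones when its consensus is very small. Readily separated classes need few predictors, so informative families can vanish at no cost in accuracy.

Gini's advantage concerns repeatability alone and is not seen in every laboratory. Verify it by counting selections under both scores on matching splits, and confirm the shortlist in new patients.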